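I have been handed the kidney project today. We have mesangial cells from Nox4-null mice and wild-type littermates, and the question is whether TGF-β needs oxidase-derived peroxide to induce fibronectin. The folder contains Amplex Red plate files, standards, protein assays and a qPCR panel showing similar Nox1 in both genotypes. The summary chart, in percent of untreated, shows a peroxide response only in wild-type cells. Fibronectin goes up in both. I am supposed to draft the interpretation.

First I need to rebuild that chart in absolute units, using rate = H₂O₂ / (mg protein × hours) for both genotypes, treated and untreated. Setting each untreated group to 100% erases any difference between baselines. If the null cells are low and flat, they really are depleted. If they are high and flat, something else is probably making peroxide.

Steady Nox1 mRNA does not reassure me. In stellate cells lacking NOX4, NOX1 can maintain elevated basal output without being upregulated, while their shared subunit p22phox rises. That rise is not a proven cause, and reports are mixed, so I must test kidney cells directly.

I will measure the other isoforms, Cyba, Noxo1, Noxa1, Rac1 and the Nox2 partners, and blot whatever changes. Then I will transiently silence Nox1, or whichever candidate is detectable, in the null cells. Both peroxide and fibronectin induction must fall to implicate it. Single and paired knockdowns in wild-type cells and a second line will test for redundancy.

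For now, my draft says only that Nox4 loss did not block fibronectin induction.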